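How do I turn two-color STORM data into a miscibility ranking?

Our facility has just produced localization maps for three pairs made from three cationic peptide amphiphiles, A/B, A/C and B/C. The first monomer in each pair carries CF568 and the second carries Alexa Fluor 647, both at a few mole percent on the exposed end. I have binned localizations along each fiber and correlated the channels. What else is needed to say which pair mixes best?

**Best answer:** You need the same pairs with their colors switched, plus evidence from fibers containing no dye. STORM locates conjugates precisely, but resolution cannot undo a label's influence on where a molecule assembles. With Cy3 and Cy5, even modest labeling away from the β-sheet segment can affect both the mean correlation and its distribution. Your dyes might be gentler, which you can check directly.

Start by completing the set of six conjugates and preparing six co-assemblies. Combine the monomers in hexafluoroisopropanol, evaporate it, dissolve the residue in dilute acid and slowly add base. Work where circular dichroism (CD) around 220 nm has leveled off, so that leftover micelles do not confuse matters.

Using identical binning and blinking corrections, compute zero-shift normalized cross-correlation for each fiber and draw six separate histograms. If switching colors reshuffles the pairs, or moves their means about as far as they lie apart, don't rank from STORM. Collecting more localizations won't help, and pooling assignments may leave the bias in place. The maps can still show self-sorted fibers or long blocks.

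Next, take plateau CD readings of unlabeled pairs at several ratios, keeping total concentration unchanged. For A/B, evaluate θmix − [xθA + (1 − x)θB], with x the fraction of A, and treat the others likewise. Values outside replicate error favor mixing. Values near zero favor segregation only when the pure signals are clearly different.

Finally, provided the masses are distinguishable, dilute unlabeled 1:1 and pure fibers 100-fold into D2O and make sure they stay assembled. Measure each monomer's fully deuterated fraction by mass spectrometry from minutes out to days. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a as the rapidly exchanging share. Well-mixed partners develop similar kinetics, while segregated partners remain different.

Publish a qualitative ranking where CD and exchange concur, citing STORM as support if both color schemes match it.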